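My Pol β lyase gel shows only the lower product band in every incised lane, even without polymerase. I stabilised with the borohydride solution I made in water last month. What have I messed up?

The old borohydride is almost certainly the problem. It decomposes in water within hours, so your dRP was never reduced and fell off during heating and electrophoresis, giving the same band as the lyase product.

Repeat it this way:

1. Prepare the incised substrate immediately before use and keep it on ice in HEPES at pH 7 to 7.5, since dRP is also lost spontaneously.

2. Dissolve solid sodium borohydride at 1 M in ice-cold water just before stopping the reactions. Use dry powder, as a caked bottle may be spent.

3. Add it to about 300 mM and leave for 30 minutes on ice, with caps loose because it releases hydrogen.

4. Ethanol precipitate, resuspend in formamide, and heat for only two minutes at about 75°C before loading a 20% urea gel.

Before using more Pol β, run three no-polymerase samples: one reduced straight after incision, one reduced after a mock incubation, and one unreduced. The first should show mainly the upper band. If only that one does, shorten the incubation or lower its temperature.

If all three still run low, dRP is probably being lost during preparation. Shorten that step, avoid heat inactivation, and check that you incised with APE1 or endonuclease IV, because AP lyases such as Fpg or endonuclease III leave the 5′ phosphate directly.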